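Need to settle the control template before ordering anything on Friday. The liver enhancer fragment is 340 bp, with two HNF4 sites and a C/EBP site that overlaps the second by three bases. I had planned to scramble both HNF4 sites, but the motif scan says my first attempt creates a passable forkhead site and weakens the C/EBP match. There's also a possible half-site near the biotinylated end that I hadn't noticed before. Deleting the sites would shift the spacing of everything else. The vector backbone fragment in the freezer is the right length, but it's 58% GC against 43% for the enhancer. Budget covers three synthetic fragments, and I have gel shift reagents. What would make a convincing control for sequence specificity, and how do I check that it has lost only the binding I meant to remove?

Use the same 340 bp enhancer with two or three substitutions in each HNF4 core, avoiding the C/EBP overlap and preserving GC content. Rescan both strands for gained or weakened motifs. Skip the backbone, which differs too much.

Order wild type, the double mutant, and the double mutant with the half-site also disrupted. If you can amplify wild type yourself, spend that slot on an independent set of substitutions.

By gel shift, the mutant should neither bind HNF4 nor compete for it at 50-fold excess, while C/EBP binding should match wild type across a titration. Short oligos let you test each site separately, including the half-site.

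Finally, blot pulldowns for HNF4, C/EBP and FOXA at equal DNA loading. Only HNF4 should disappear, although cooperativity could reduce the others. Mass spectrometry is the best check for unexpected gains.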